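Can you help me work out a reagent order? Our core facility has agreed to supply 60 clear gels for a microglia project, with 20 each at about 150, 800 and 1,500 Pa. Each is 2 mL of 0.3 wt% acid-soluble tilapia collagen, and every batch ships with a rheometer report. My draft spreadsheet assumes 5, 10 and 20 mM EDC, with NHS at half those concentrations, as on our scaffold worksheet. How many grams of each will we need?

Change the recipes before ordering, or you will buy too little EDC. Your worksheet's NHS:EDC ratio of 0.5 gives irregular stiffness control when this collagen is gelled from solution. Use 0.1, where the modulus increases smoothly toward a ceiling. At that ratio, even 10 mM EDC cannot make a sound gel, and your targets call for about 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS.

Each group takes 40 mL, so the EDC total is 0.040 L × (22 + 50 + 100) mmol/L, or 6.88 mmol. At 191.7 g/mol, that is 1.32 g of EDC hydrochloride. You need 0.688 mmol of NHS, which at 115.1 g/mol is 79 mg. Ordering 5 g and 1 g respectively leaves room for calibration and repeats.

Strike any neutralizing buffer from the order, because it encourages clouding. The crosslinkers go straight into cold pH 3 collagen at constant NaCl. These recipes rest on one collagen source, so measure a pilot set at 37 °C after 24 hours before casting all 60.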